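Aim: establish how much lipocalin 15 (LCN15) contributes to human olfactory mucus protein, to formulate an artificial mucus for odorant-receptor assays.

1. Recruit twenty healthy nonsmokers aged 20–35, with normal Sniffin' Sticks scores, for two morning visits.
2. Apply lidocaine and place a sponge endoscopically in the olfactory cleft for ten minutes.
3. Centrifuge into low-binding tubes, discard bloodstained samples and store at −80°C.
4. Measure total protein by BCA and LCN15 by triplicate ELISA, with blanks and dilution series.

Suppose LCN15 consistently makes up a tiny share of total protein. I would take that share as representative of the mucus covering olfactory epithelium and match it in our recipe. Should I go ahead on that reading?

A tiny share would need explaining, because LCN15 is a product of Bowman's glands and would be expected to be prominent in the mucus above olfactory epithelium. Age-related loss of that tissue is an unlikely explanation in young nonsmokers with normal smell. Simple dilution by lidocaine would lower LCN15 and total protein together, leaving their ratio largely unchanged. Low-binding tubes and frozen storage limit later losses, while the dilution series should expose a hook effect or major matrix interference.

The origin of the collected fluid is less secure. The olfactory cleft contains respiratory as well as olfactory epithelium, so correct endoscopic placement does not guarantee olfactory mucus. A sponge left for ten minutes also wicks fluid from neighbouring surfaces and can provoke glandular secretion and plasma leakage. These add lysozyme, lactoferrin, albumin and other proteins to the denominator without adding much LCN15. Discarding bloodstained samples does not exclude colourless exudate, and normal smell scores do not show what tissue lay beneath the sponge. The same bias would recur at both visits, so consistency offers little reassurance.

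The numerator could also be too low. The sponge may retain LCN15 preferentially, or the ELISA may recognize the native protein less well than its calibrator. Either could give precise triplicates and linear dilutions. Such an underestimate matters for the recipe, because a lipocalin may bind hydrophobic odorants and alter how much reaches the receptors.

The share should not yet be taken as representative, as there is a considerable risk that it understates the local level. Two checks should come first. Compare it with brief, direct sampling from the uppermost cleft, using paired respiratory mucus and albumin measurements to judge admixture. Then verify recovery by passing known LCN15 through the sponge procedure and quantifying it alongside native samples by targeted mass spectrometry. Confidence in withholding the reading is fairly high, although which bias dominates remains uncertain.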